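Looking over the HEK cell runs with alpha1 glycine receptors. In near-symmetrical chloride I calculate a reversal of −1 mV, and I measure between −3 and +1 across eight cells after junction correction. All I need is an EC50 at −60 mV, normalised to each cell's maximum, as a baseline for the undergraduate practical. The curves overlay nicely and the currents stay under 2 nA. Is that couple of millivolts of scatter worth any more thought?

No, that is excellent agreement. Your measurements sit within 2 mV of the prediction, which is what ordinary electrode drift and uncertainty in the junction correction will give you. At −60 mV it amounts to about 3% of the driving force, and a constant offset cancels when you normalise each cell to its own maximum.

Go ahead and fit each cell with the Hill equation, average the log EC50 values, and report the geometric mean with its 95% confidence interval and the mean Hill slope. Eight cells with overlapping curves are plenty for a teaching baseline. Put the range of individual EC50s in the handout too, so the students can judge whether their own cell is typical.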